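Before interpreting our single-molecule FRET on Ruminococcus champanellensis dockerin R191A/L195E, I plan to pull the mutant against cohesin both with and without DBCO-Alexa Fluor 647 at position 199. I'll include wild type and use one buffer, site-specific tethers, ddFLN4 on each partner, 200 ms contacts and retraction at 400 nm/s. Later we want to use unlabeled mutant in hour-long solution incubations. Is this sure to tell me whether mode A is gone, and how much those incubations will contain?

It will tell you whether the mutant can still bind in mode A, but it can't guarantee the fraction after an hour in solution.

Expect mode A in roughly two thirds of the unlabeled complexes you pull, even though the labeled mutant gives no FRET peak for it. The acceptor label puts that orientation at a disadvantage, and your paired samples measure this effect without a change of assay. Keep only traces with both ddFLN4 domains unfolded. Be sure to include weak ruptures following XMod unfolding in mode A, along with the strong ruptures.

What remains unproven is that complexes formed in 200 ms represent the equilibrated mixture. For the same reason, pulling the labeled mutant may not reproduce its FRET histogram, and you shouldn't assign any leftover discrepancy to the dye by default.

Go ahead, using your incubation buffer and adding the longest workable contact time for both mutant samples. Report each fraction with its contact time, and if mode A persists without dye, design the incubations around a mutant that can bind both ways.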